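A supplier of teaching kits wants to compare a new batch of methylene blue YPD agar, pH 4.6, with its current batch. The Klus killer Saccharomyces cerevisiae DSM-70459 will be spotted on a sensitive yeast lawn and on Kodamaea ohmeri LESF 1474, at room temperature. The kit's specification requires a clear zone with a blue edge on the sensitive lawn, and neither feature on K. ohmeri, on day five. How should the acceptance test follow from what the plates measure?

The pattern on each plate arises as toxin diffuses outward from the spot. Where it prevents growth, the agar stays clear. Where it kills cells, they stain with methylene blue. Clearing and staining therefore report inhibition and death under the conditions of that plate.

These signals fall short when someone uses their absence to claim that a yeast does not react at all. On this medium, LESF 1474 responds to DSM-70459 with a late white halo enriched in elongated cells, without clearing, staining or detectable killing. Anyone cataloguing responses would have to incubate longer and score rings separately.

Here, though, the specification is written entirely in terms of clearing and staining on day five. The quantities observed are the quantities required, so nothing is being inferred about other responses. The test can be derived directly.

1. Prepare both lawns on both agar batches, in replicate, from the same cell suspensions. Differences can then be traced to the agar.
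2. Spot equal volumes of one producer culture on every plate, and incubate them together at room temperature for five days.
3. For each plate, set C = 1 if there is a clear zone and C = 0 otherwise. Likewise, set B = 1 if there is a blue edge and B = 0 otherwise.
4. Read the current batch first. The run is valid if the sensitive lawn gives C = B = 1 and K. ohmeri has grown and gives C = B = 0.
5. In a valid run, apply the same criteria to the new batch.

A white ring appearing afterwards would alter neither C nor B as recorded on day five, whatever caused it. It cannot change the verdict, so further incubation and microscopy add nothing to this test. Accept the new batch if its replicates meet both criteria, reject it if they do not, and discard the plates that day.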